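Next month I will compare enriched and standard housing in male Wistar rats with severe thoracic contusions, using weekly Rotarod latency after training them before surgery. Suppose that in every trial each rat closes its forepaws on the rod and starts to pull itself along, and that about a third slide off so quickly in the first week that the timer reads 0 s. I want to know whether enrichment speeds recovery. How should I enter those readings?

I should enter them as 0 s and keep them all in the analysis. Each comes from a rat that tried the task and couldn't stay up, which is exactly the impairment I want to measure.

Zeros do become ambiguous after this injury when some trained rats never grasp the rod. Those animals may be unwilling or unable, and a latency alone can't separate them from rats that try and fall. That calls for retries, checks of locomotor score, weight, pain and grip, and results shown with and without the non-attempts.

In my case, though, every rat takes hold and pulls. There are no non-attempts to set aside, so both analyses would use the same data. Removing the fast fallers would simply discard my worst performers and make early function look better than it is.

I will note the grasp on each trial and report that all animals attempted. Then I will compare the housing groups on plain latency over time, with the zeros included.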